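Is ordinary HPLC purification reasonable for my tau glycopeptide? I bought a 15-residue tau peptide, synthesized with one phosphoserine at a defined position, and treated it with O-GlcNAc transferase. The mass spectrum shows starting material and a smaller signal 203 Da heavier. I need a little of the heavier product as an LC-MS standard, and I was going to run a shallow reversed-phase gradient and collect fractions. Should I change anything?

Your two signals arise because the transferase adds a 203 Da sugar to only some molecules. That sugar usually makes a peptide elute slightly earlier, and separation depends on whether other variation in the sample hides the shift.

With enzymatically phosphorylated full-length tau, C8 gives no detectable sugar enrichment, probably because molecules with different numbers and positions of phosphates overlap. For that material, you would glycosylate, enrich and recycle before using the kinase.

Your phosphate was installed during synthesis, so every molecule carries it at the same position. There is no mixture of phosphoforms to blur the separation, and a sugar generally has more effect on the retention of a short peptide than on that of a whole protein.

Go ahead with your plan. Remove the enzyme, inject a small portion using water and acetonitrile with 0.1% TFA, and flatten the gradient around the two species. Then run the rest, collect narrow fractions and check their masses. Pool and lyophilize those containing only the heavier product. Recovered starting peptide can be desalted and glycosylated again if you need more.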